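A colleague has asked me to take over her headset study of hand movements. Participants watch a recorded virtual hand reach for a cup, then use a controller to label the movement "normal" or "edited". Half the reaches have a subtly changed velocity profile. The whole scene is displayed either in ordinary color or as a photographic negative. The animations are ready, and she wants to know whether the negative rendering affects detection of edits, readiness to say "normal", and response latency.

I must put ordinary and negative scenes in separate blocks, swapping at a break, with half the participants starting on each. Drawing the rendering at random per trial is tempting, but a negative image looks edited before the hand even moves. People could partly judge the color, and abrupt changes might delay them more on negative trials. I would have built in two of the effects she hopes to measure.

Both blocks get the same reaches, evenly divided between normal and edited and freshly shuffled. The controller will register choices only once a reach is complete.

For each person and rendering, I'll count how often normal reaches are called normal (proportion H) and edited reaches are called normal (proportion F). Their probits give d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. I'll contrast those and log latency between renderings, look for order dependence, and check each c against zero.

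I'm borrowing this reasoning from inverted faces, where the mechanism is itself unsettled. Confirming it here would take randomly assigned blocked and intermixed groups, identical trial numbers, and a test of the schedule-by-rendering interaction.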